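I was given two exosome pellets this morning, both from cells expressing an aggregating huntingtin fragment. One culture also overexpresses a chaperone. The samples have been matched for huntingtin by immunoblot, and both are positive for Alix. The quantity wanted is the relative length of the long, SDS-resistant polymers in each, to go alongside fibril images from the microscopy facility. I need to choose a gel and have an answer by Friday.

Is there any reason to avoid semi-denaturing agarose electrophoresis? There would be if I were searching all assembly sizes for an explanation of different seeding activities. Small oligomers can dissolve in SDS or run unresolved, and I would then cross-link the intact vesicles first. But this request concerns only long polymers that survive SDS, which are exactly what the agarose gel separates. I will run ordinary SDD-AGE with the matched samples side by side, blot for huntingtin, and compare smear positions, reading slower migration as longer polymers.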